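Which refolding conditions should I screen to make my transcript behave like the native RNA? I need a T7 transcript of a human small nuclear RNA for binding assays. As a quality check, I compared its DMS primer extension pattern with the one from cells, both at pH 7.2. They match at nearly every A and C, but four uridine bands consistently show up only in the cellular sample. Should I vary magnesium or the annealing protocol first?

Neither may help. Those bands could come from pseudouridines, which appear more DMS-reactive than uridine and which your transcript lacks. The idea has only narrow support, and not every lab sees it, so run two checks before screening.

Refold extracted cellular RNA and your transcript identically, then probe them side by side. Bands confined to the cellular molecule favor modification. You need both samples, because refolding does not remove pseudouridines.

Then map the sites with the carbodiimide CMCT. Use roughly 30 micrograms of unprobed total RNA and 0.17 M reagent in pH 9 urea-bicine-EDTA, at 37 °C for 10 minutes. Precipitate, redissolve in 50 mM sodium carbonate containing 2 mM EDTA at pH 10.4, and hold at 37 °C for four hours. Pseudouridine stays derivatized and blocks extension, which you score against a reagent-free control.

Report all four DMS bands whatever happens. If they test positive, their absence from the transcript is no evidence of misfolding, so judge it by A and C. If they test negative, local environment becomes worth pursuing.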